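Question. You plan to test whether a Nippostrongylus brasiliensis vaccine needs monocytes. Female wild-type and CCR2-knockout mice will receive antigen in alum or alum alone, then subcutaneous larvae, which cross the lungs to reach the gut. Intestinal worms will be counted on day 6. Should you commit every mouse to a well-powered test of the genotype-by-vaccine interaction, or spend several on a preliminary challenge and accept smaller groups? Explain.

Model answer. The design injures hosts that lack part of their response to injury, and measures them afterwards. In such designs, the animals with the least protection may never reach the measurement.

Here larvae damage the lungs, and the alum-only knockouts have neither normal monocyte recruitment nor immunity. Losing them would make the interaction untestable. Losing just the most heavily infected would lower their mean and understate protection, falsely suggesting that the vaccine needs monocytes.

With Heligmosomoides polygyrus, unvaccinated CCR2 knockouts can die with intestinal bleeding 7–9 days after a routine 200 larvae, while vaccinated knockouts survive and clear the worms. The mechanism is unknown, so for another worm this is a suspicion, but one that justifies the preliminary challenge.

Infect a few unvaccinated knockouts, with humane endpoints agreed, and watch breathing, weight and pallor, especially during lung passage in the first three days. If any are lost, schedule matched samples before illness begins. Record survival in the full experiment, and make vaccinated knockouts versus vaccinated wild types the main comparison, with alum-only wild types confirming infection.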